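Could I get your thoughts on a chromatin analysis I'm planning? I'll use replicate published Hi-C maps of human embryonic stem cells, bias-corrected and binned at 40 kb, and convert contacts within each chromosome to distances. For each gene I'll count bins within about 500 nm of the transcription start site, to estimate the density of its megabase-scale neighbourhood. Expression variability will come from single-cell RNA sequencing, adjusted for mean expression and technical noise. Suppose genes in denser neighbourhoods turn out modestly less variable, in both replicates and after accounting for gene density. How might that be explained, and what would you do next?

Let's first ask whether 40 kb bins are too coarse. They blur promoter loops, but we're measuring a megabase-scale neighbourhood spanning dozens of bins. Finer maps would have to reorder those whole neighbourhoods to overturn the trend, which is unlikely. Blurring would more probably weaken it a little.

Next, what else travels with density? Housekeeping genes tend to be steady, while bivalent developmental genes can vary widely in stem cells, and they occupy different chromatin environments. Adjusting for mean expression and gene density only partly covers that, so gene class could explain some of a modest association.

We can reasonably read the result as a real, modest association, with causation still open. The leading mechanistic explanation is that a contact-rich neighbourhood gives a promoter steadier access to enhancers and transcription machinery, producing more frequent, smaller bursts at the same mean. Next we'd stratify by promoter class, compartment, replication timing and cell cycle stage, and ask whether enhancer contacts account for the effect. Then we'd insert one reporter into dense and sparse sites and measure bursting by single-molecule RNA FISH. Lower noise at matched mean expression in the dense sites would implicate the neighbourhood itself.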